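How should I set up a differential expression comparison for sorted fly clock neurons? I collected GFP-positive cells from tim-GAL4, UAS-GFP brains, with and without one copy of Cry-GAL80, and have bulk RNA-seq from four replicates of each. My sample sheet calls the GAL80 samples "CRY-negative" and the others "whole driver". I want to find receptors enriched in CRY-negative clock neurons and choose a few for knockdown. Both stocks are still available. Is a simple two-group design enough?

First image the exact genotype you sorted, because "CRY-negative" is so far an assumption. Put siblings lacking GAL80 alongside it, use identical settings, and co-stain for CRY and PDF. Check projections too, since a difference of one cell body is easy to miss.

GAL80 represses by binding GAL4. A strongly driven neuron can therefore stay green while containing CRY, and the sorter will collect it. With DvPdf-GAL4, a single Cry-GAL80 copy removes the fifth s-LNv and the CRY-positive LNd, yet the four PDF-positive s-LNvs remain. That is a qualitative result for one pairing, and tim-GAL4 may be repressed differently.

Escapers matter because removing other cells raises their share of the pool. Their receptors could then look enriched in your supposedly CRY-negative samples. Abundant Pdf reads would be a useful warning.

If CRY-positive cells are dark, run your two-group comparison. Otherwise, rename the samples for the cells they contain. To get the intended population, try another Cry-GAL80 copy, or Pdf-GAL80 if PDF neurons escape, and image again before sorting.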